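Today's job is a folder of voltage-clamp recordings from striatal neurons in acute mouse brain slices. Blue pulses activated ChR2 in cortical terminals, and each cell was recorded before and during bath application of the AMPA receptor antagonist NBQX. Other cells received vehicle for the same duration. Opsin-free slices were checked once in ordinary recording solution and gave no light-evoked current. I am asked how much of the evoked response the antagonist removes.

I will compare each cell's evoked current under NBQX with its own pre-drug current, since that pairing answers the question.

I did pause over the opsin-free check being done without drug. In a behaving mouse, a sedating drug can alter the reaction to visible flashes, so movement may rise without any help from the opsin. That experiment needs drugged opsin-free animals. These recordings come from slices, however, which have no eyes and no animal's arousal to change. The existing check covers direct effects of illumination on the tissue and electrode.

I will therefore apply our usual series resistance criteria, average sweeps from stable baseline and drug periods, and measure peak amplitude relative to the current just before each pulse. Next I will calculate drug minus baseline amplitude for each cell and compare those changes with the vehicle cells to allow for rundown, treating cells as nested within mice. I will report the reduction with its confidence interval as the NBQX-sensitive component. No extra group is needed.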